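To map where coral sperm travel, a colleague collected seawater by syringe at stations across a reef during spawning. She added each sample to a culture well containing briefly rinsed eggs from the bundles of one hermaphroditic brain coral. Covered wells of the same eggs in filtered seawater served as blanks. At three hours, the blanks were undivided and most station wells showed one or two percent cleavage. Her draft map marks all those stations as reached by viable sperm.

Counts like these can arise when the donor's own sperm remain on eggs taken from bundles and fertilise a few of them. In a coral capable of selfing, that could explain every positive well, even with clean blanks. Rare events are easily missed, and the block to selfing may fade as gametes age, after the blanks have been read. That delay rests on few observations, so she should read all wells at both three and six hours.

The map needs parentage evidence. On the repeat, she should pick out embryos by the four-cell stage, grow them for about 36 hours, and genotype them alongside the donor and nearby spawners at several hundred SNPs. The paternity analysis must accept the donor as a father and tolerate typing errors and unsampled sires. Larvae with only donor alleles and about half her heterozygosity are consistent with selfing, whereas foreign alleles demonstrate outside sperm.

Each station's value is then its cleavage percentage times its outcrossed fraction. Until then, no station is confirmed as reached.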